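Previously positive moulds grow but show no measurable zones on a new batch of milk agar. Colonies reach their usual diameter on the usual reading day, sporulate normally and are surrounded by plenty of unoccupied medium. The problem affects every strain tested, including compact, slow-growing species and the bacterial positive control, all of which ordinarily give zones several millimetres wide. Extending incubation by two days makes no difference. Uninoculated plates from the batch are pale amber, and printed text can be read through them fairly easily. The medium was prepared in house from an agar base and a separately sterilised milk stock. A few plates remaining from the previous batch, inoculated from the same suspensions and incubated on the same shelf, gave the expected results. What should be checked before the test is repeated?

Check how much milk went into the batch. Milk agar should be cloudy and off-white, so amber plates that you can read through almost certainly contain too little casein to show clearing. Confirm this by holding uninoculated old and new plates over the same print, then check the following in order.

1. The milk may have been omitted or undermeasured. Look at the recorded volumes and for an unused bottle of stock. A usual recipe is 100 to 200 mL of 10% skim milk per litre of finished medium.
2. The stock may have been too weak. Check the weighing, calculation and product, since liquid skim milk is only about 9% solids and casein hydrolysate gives no opacity.
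3. The milk may have curdled or been poorly mixed, which would leave clots in the bottle or variation between plates. Sterilise fresh stock gently, typically at 115 °C for 10 minutes, check that the base is near pH 7, and mix thoroughly at about 50 °C.

If the records do not settle it, flood a spare plate from each batch with 10% trichloroacetic acid. Much weaker whitening in the new one confirms a shortage of casein.

Discard the batch and treat its results as invalid. Before repeating, check that the replacement is opaque and gives a zone with your bacterial control.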